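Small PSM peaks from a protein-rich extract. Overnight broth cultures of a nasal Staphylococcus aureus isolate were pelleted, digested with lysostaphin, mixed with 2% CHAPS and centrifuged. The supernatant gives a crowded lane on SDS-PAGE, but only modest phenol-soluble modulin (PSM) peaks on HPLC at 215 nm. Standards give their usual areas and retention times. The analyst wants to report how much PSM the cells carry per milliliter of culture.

Reporting these peaks as total cell-associated PSM would understate what the cells carry. A cleared lysate yields less PSM than a wash of intact cells, even though it contains more protein. Released proteins or lipids may adsorb the peptides and carry them into the pellet, although that explanation is untested.

**Remedy.** Omit the digestion. Pellet 5 ml of a new overnight culture, vortex for 10 minutes in 300 µl of 6 M guanidine hydrochloride, and centrifuge at about 20,000g for 5 minutes. Dry the supernatant, extract with 1 ml of 40% acetonitrile, and centrifuge. Dry 800 µl, redissolve in 300 µl of water, clarify, and inject 100 µl. Calibrate against N-formylated standards and divide each mass by 1.33 ml.

**Verification.** At equal cell equivalents, the wash should show fewer gel bands than the lysate. Evidence for the loss is limited, so measure its size on a split pellet, setting the detector range on the wash.

**Reporting.** Call the result extractable surface PSM. Neither extract, nor their difference, establishes the intracellular amount.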